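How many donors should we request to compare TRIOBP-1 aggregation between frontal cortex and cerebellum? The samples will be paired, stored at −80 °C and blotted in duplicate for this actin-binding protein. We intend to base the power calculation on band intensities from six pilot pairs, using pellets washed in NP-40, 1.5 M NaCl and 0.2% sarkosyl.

Your calculation would assume that whatever survives washing is the material of interest. Residues often contain something else that gives the same signal, making the estimate too large. Chemists measuring polymer grafted to cellulose, for example, can end up mostly measuring loose polymer particles trapped inside it.

Your washes leave actin, probably with functional TRIOBP-1 attached. You could therefore power the study for a regional difference in cytoskeleton, and even rank the regions backwards. More donors would only make that error more convincing.

Mild pellets can lose half their signal where aggregates are more frequent, so base your numbers on a harsher pilot. Use 0.5% Triton, 1.6 M sucrose, a 16-hour salt and DNase incubation, and two washes in 0.5% sarkosyl. Require that actin be undetectable and a known aggregate remain. If the TRIOBP-1 bands are too faint to quantify, score them blind as present or absent, and calculate donor numbers for paired proportions.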